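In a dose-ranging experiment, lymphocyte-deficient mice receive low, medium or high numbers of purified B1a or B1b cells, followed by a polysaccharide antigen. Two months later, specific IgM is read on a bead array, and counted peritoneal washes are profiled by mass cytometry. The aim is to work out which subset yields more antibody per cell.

As a simple model, specific IgM ≈ uA + vB, where A and B count the resident B1a and B1b cells and u and v are their outputs. Dose curves assume B stays near zero in B1a recipients. Conversion or outgrowth can break that assumption, crediting vB to B1a cells, and dividing by A + B merely averages u and v. Therefore, obtain A and B for every mouse as live wash count × subset fraction of live cells, and plot IgM against each within transfer groups. Laboratories differ on whether mixing occurs, so examine those counts first.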